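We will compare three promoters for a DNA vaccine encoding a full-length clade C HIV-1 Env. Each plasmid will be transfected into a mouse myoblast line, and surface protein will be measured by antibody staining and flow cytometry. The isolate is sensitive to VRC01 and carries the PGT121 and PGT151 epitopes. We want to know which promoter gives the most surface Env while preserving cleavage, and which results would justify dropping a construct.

Weak VRC01 staining will not disqualify a construct. On transfected 293T cells, JRCSF Env expresses well and behaves as efficiently cleaved, yet VRC01 barely stains it despite neutralizing its pseudovirus. A low VRC01/F105 ratio therefore need not indicate poor cleavage. Because carryover to this isolate and myoblasts isn't established, cleaved JRFL will run alongside. We will measure expression with PGT121, which binds outside the CD4 binding site, and compare PGT151 and F105 separately against it. Among constructs whose strong PGT151 and weak F105 binding indirectly support cleavage, we will select the highest expresser.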